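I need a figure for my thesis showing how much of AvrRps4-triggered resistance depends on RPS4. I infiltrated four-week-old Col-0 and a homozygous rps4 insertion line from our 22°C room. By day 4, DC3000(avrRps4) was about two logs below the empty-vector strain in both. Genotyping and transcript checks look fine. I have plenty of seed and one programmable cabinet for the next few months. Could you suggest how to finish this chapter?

Writing this up now would assign RPS4 a contribution near zero, when it may be essential in a slightly warmer room. A Columbia knockout can match wild type at 22°C and be fully susceptible at 24°C. Part of the cover comes from SNC1, a temperature-sensitive resistance gene particular to this accession. More replicates at 22°C cannot remove that cover.

1. Set the cabinet to 24°C for both growth and infection. This is the change that matters most. Log temperature at rosette height, and do not add extra heat for good measure, because wild type also loses resistance at 28°C.

2. Run a matching 22°C batch afterward in the same cabinet. Keep both at eight-hour days, 70% humidity and the same light level within 90–140 µmol photons/m²/s.

3. At four weeks, infiltrate each genotype with the avrRps4 and empty-vector strains separately at 5×10⁴ CFU/mL. Count on days 0, 2 and 4.

4. For each day, calculate protection as mean log10 empty-vector count minus mean log10 avrRps4 count. Plot wild-type protection minus knockout protection, which estimates RPS4's nonredundant contribution at that temperature.

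5. Read the controls. If both genotypes remain equally well protected, try slightly warmer. If wild type is unprotected, suspect overheating or a failed assay. If the mutant restricts even the empty-vector strain, its basal defense is elevated.

6. Confirm any difference with independent sowings.

7. If you want to identify the backup, compare Col-0, rps4, an snc1 loss-of-function mutant and the double mutant at both temperatures. Expect SNC1 to explain only part of it. The paralog RPS4B is another candidate.

The 24°C window rests on one laboratory's work, and findings elsewhere are mixed, so treat your two batches as the local check. Label every panel with accession and temperature, including the result you already have.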